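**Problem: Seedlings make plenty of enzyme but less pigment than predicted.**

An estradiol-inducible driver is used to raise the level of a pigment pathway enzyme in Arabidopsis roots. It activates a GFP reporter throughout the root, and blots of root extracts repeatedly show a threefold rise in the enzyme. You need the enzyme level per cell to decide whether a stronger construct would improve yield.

An extract reports the average of its cells, so tripling everywhere looks identical to an elevenfold level in one fifth of them. Widespread GFP cannot tell you which pattern your enzyme follows.

**Check:** Immunostain the enzyme in treated and untreated roots under the blot conditions. Counterstain nuclei to include negative cells, and score the proportion f exceeding the untreated range.

**Remedy:** Retain threefold if staining rises evenly. Otherwise, estimate the positive cells' level as 1 + 2/f, provided sizes and baselines are comparable and the others are unchanged. Predict pigment for each population separately before redesigning anything.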